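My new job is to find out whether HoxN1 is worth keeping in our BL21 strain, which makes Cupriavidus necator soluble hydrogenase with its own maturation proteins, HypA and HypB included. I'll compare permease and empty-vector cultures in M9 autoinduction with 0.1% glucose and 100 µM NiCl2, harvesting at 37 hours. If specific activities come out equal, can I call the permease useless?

I'd be judging a delivery system at just one level of its cargo. Something that helps during scarcity may be neutral or harmful amid plenty, so a tie wouldn't extend to other levels.

HoxN1 can double or triple this enzyme's activity at low nickel, whereas 25–100 µM can pull the permease strain's activity well down. Equal readings could thus lead me to discard a benefit that extra nickel doesn't replace.

The dose has to be a variable. About 1 µM can suffice for this enzyme with or without the permease, although the IPTG-induced regulatory hydrogenase can profit from 100 µM. With that gap unexplained and reports from other labs mixed, I need our own curves. I'll test both strains in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM, note growth, and compare each at its best dose.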